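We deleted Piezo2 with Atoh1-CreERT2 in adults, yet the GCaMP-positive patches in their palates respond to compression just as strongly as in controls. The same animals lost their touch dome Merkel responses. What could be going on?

My best bet is that the patches aren't Merkel cells. In palate, Atoh1-CreERT2 can label mostly other epithelial cells, probably keratinocytes, which respond strongly to compression, perhaps through Piezo1. This varies by cross, so stain imaged tissue for K8 or K20 and neurofilament first. If the patches are negative, restrict analysis to individual, confirmed Merkel cells outside taste buds. VGLUT3-Cre targets these better, but would also delete Piezo2 during development and in some sensory neurons.

If they are Merkel cells, consider these:

- Compression may be shifting focus. Check whether the signal persists in calcium-free saline with EGTA, and use smaller steps if so.
- Deletion may be incomplete, since reporters can recombine more readily than Piezo2 and touch domes don't validate palate. Test sorted cells for the floxed exons and redose if needed.
- Neighboring cells may be activating them through ATP. Try apyrase, or poke isolated cells.

Only then would I propose Piezo2-independent transduction.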